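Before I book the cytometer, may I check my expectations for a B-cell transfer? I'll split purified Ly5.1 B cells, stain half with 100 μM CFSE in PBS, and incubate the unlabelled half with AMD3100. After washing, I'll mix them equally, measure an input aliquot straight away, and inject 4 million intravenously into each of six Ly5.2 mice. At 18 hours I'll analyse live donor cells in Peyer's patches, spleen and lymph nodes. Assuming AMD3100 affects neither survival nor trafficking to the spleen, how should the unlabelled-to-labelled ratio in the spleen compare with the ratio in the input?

If both halves survive and home equally, I'd expect the spleen to reproduce the input ratio. AMD3100 is assumed neutral here, so I need to ask what else differs between them, and the main thing is that only one half gets CFSE.

CFSE does more than colour cells. It enters as a diacetate, is cleaved by esterases, and attaches covalently to amines on their proteins. Lymphocytes are usually labelled at roughly 0.5 to 5 μM, often with some protein present to soften the toxicity. At 100 μM in plain PBS, I'm using at least twenty times that, with nothing to mop up reactive dye. From a typical 5 mM stock, I'd also be adding 2% DMSO, although that and the brief spell without serum are probably minor beside the protein modification. Resting B cells treated this way are likely to survive and migrate poorly.

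Would the input correction absorb that? It accounts for cells already lost during staining and washing, but injured cells can still exclude a viability dye immediately afterwards, then die or be cleared over the next 18 hours. Gating on live donor cells cannot recover them. Losing just a third of the labelled cells would raise the ratio 1.5-fold, and losing half would double it. At this dose, I find losses that large or larger quite plausible, though I can't predict the exact figure.

So I expect the splenic unlabelled-to-labelled ratio to be higher than the input, probably substantially, because the CFSE-labelled controls are selectively lost. The same bias in Peyer's patches would look like accumulation of AMD3100-treated cells, and normalising to spleen would fix it only if the damage affected both sites equally. Before booking, I'd titrate CFSE down to about 0.5 to 1 μM in PBS with 0.1% BSA, swap which half carries the dye, and include a labelled-versus-unlabelled transfer without drug to confirm that the ratio holds.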